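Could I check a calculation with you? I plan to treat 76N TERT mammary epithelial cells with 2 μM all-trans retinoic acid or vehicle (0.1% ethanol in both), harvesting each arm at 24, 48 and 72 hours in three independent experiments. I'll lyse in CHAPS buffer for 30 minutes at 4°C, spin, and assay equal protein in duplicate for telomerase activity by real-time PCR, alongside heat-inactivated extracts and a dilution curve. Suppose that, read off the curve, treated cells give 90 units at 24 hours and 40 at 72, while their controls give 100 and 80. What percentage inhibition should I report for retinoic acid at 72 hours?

The natural comparison is treated against vehicle at the same harvest, so at 72 hours that is 1 − 40/80, or 50% inhibition.

What gives me a moment's pause is that the controls themselves fall from 100 to 80, perhaps because the cultures become denser and divide more slowly. That would mislead you if you used an earlier reading as the baseline. Comparing 40 with the 24-hour control gives 60%, and comparing it with the treated value of 90 gives about 56%, and both credit retinoic acid with a decline that happens without it. But your 72-hour control has had the same time in culture and the same ethanol, so dividing by it already allows for that drift. Equal protein input accounts for differences in cell yield, and values read off the dilution curve can be divided directly.

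I would calculate the percentage within each experiment, after averaging the duplicates, and give the mean and spread of the three. On these numbers, report 50% inhibition at 72 hours relative to time-matched vehicle.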